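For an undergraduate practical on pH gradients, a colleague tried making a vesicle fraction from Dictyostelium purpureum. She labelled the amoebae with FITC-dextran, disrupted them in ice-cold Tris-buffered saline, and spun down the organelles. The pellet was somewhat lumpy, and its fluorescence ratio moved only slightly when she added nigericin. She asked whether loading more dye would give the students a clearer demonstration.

A fluorescence ratio from isolated vesicles reflects the acidity that survived preparation, so extra dye cannot enlarge a gradient that has gone. Dictyostelium vesicles can become clumped and less acidic once monovalent ions pass approximately 25 mM, and her saline contains several times that. Supplying ATP afterwards is an unreliable rescue.

The evidence varies between laboratories and may not extend to her species, so she should split one labelled culture. Half should go through her saline procedure. The rest should stay, from disruption to reading, in 20 mM HEPES adjusted with Tris to pH 7.3, containing 210 mM sucrose, 6 mM NaCl, 6 mM K₂SO₄, 1 mM MgCl₂ and 1 mM freshly added dithiothreitol. Both halves need quick, cold spins, with 1 mM ATP and 10 mg/ml albumin added at resuspension.

She can then inspect each for lumps and record the 494/450 nm excitation ratio before and after 2 µM nigericin. The class should use whichever buffer preserves the larger shift, with vesicles made that day, because freezing also costs acidity.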